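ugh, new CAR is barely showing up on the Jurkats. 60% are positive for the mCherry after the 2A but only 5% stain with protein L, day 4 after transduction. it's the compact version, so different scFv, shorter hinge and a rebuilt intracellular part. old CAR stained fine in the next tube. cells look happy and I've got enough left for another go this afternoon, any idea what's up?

My best bet is that protein L doesn't recognize the new scFv. It binds only certain kappa variable domains and misses lambda, so the CAR could be on the surface. The mCherry shows that transduction worked and, sitting downstream, that the CAR is probably translated in frame.

Check the light chain type, then run these this afternoon alongside old CAR and untransduced cells, comparing the mCherry-positive gates:

1. Stain with labeled or Fc-tagged target antigen, at roughly 1 to 5 micrograms per mL for 30 minutes on ice. An antibody to a tag or the scFv linker also works. A good signal means you just need a different detection reagent.
2. Use the tag or linker antibody on permeabilized cells too. Signal only inside suggests poor folding, retention or internalization. Check the rebuilt tail for new retention or endocytic motifs, and for lost basic residues just after the transmembrane segment. Those residues help seat the helix and may matter for ER exit, so if they're gone and the CAR is stuck inside, try restoring them before swapping whole domains.
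3. If you lack those reagents, mix 1:1 with antigen-positive or antigen-negative targets and stain for CD69 tomorrow. Antigen-specific induction means some CAR is on the surface, though a negative could reflect the short hinge's reach.

Keep some cells growing and freeze a pellet for a CD3 zeta blot. If surface expression really is low, swap the scFv, hinge and tail individually into the old CAR, starting with the scFv.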